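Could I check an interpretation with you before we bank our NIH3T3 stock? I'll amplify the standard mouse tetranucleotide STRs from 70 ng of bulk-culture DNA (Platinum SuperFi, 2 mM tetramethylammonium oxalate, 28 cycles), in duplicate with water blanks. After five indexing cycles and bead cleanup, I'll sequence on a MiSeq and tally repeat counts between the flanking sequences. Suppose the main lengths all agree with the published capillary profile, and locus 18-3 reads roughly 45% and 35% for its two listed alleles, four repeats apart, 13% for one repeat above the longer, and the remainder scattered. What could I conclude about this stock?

The 13% peak is the part that needs explaining. If you called it a real allele and were wrong, the likeliest culprit would be polymerase slippage, which reproduces in duplicates and leaves water blanks clean. However, tetranucleotide stutter mainly removes a repeat, while gains usually amount to a few percent of the parent or less. Your peak is 37% of its neighbour, and all the minus-one stutter must fit within the remaining 7% of reads. Slippage would have to be both unusually strong and reversed in direction. Nor is an early PCR accident plausible, since 70 ng supplies roughly ten thousand cells' worth of template.

The other thing that blanks cannot see is a second mouse line in the culture. A contaminant supplying 13% of the reads here should also contribute foreign alleles at several other loci, so check their minor reads as well as the main lengths. If those show only ordinary stutter, contamination is unlikely. A single-repeat gain is also just what an STR mutation during culture typically produces, and the longer allele and its neighbour together make 48%, closely balancing the shorter allele's 45%.

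You could conclude that the stock matches NIH3T3 and most likely contains a subpopulation in which the longer 18-3 allele has gained one repeat. About 27% of the longer-allele copies carry the change. That would mean roughly a quarter of the cells if each has one such copy, but NIH3T3 is aneuploid, so bulk reads can't fix the cell fraction or exclude a variant on an extra copy in most cells. With the other loci clean, I would bank it as authenticated NIH3T3 and record the additional allele and its read fraction for comparison at later passages.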